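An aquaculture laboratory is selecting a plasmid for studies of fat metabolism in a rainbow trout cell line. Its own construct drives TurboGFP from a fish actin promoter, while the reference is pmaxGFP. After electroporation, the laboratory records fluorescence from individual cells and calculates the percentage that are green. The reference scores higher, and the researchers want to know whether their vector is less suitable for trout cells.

Suppose a fraction d of cells receives plasmid. Each recipient produces a signal of roughly e × b above autofluorescence, where e is vector-driven expression and b is the signal that the reporter yields per unit of expression. If detection requires an added signal t, then:

Positive fraction ≈ d × P(e > t/b).

Lowering b raises the expression needed for detection, so the percentage falls even when d and e are unchanged. Related GFPs need not share b, and TurboGFP can score below the pmaxGFP reporter in the same backbone. To compare vectors, you must therefore make b equal.

Clone the identical TurboGFP insert into the reference backbone, preserving its start context and position in the message. Transfect equimolar amounts of the fish vector (A), this construct (B), and pmaxGFP (C), gating with a nonfluorescent plasmid. Repeat on separate days and calculate within-day ratios of percentage and intensity. A/B isolates the vector, B/C isolates the reporter, and A/C multiplies them together. Rank by A/B. Evidence for the reporter effect is limited, so measure B/C in trout cells without assuming its size.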